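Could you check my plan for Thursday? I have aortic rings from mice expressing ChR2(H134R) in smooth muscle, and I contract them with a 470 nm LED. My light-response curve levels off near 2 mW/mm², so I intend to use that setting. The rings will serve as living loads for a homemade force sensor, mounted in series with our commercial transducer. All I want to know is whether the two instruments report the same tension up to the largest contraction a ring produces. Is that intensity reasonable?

Brightly lit ChR2 arteries contract almost fully even with L-type channels blocked, apparently because ChR2 admits calcium itself, and their cells also turn alkaline. Anyone measuring channel block therefore needs light-response curves with and without nifedipine, and must stay where the drug abolishes contraction.

You, however, only need force. Both instruments feel the same pull whichever way the calcium entered. Go ahead at 2 mW/mm², record both signals through the rise and plateau, and plot their difference against tension. There is no need to add nifedipine or dim the LED.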